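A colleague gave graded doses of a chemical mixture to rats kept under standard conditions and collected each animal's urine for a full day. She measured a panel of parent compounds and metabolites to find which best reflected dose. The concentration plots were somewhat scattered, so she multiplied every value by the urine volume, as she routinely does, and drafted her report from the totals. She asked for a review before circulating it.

Restore concentration as the default, because the multiplication may have weakened most of these relationships. Standard housing and daylong sampling probably leave little dilution, and incomplete collection adds error. Even polar metabolites may gain only a few hundredths in R², or lose, since metabolic and assay variation remain.

Evidence here is sparse, so check each analyte. After seeing whether volume changes with dose, fit both measures in the same rats and bootstrap within dose groups for an interval on the R² difference. Retain totals only where they clearly win.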